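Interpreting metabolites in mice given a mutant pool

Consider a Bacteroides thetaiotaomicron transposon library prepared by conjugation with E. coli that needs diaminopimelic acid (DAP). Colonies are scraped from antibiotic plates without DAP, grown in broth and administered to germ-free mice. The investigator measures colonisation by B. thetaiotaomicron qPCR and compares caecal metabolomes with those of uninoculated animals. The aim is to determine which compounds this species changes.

Attribution requires evidence that the donor is absent. It usually resists the antibiotic, leaving DAP starvation as the sole barrier. Residual DAP, cross-feeding or escape from auxotrophy might let it through. Carryover does occur, although its frequency, mechanism and metabolic effect are uncertain. E. coli capable of growing in a germ-free gut commonly reaches 10⁹ cells per gram, yet neither recipient qPCR nor uninoculated controls would expose it.

First, plate the actual inoculum after outgrowth, with and without DAP, incubating aerobically to exclude Bacteroides. Growth confined to DAP plates suggests surviving donor. Growth without DAP suggests an escapee or another contaminant. If N plated library cells yield no colonies, the 95% upper limit on the culturable donor fraction is about 3/N.

Second, remove any donor with an independent counterselection that the recipient tolerates, and reassess purity and insertion diversity.

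Third, examine the animals regardless of the plating result. Use shotgun taxonomic profiling, or at minimum E. coli qPCR, on stool or caecal DNA. Existing extracts suffice. Include germ-free samples, extraction blanks and a donor-spiked control. Confirm positives by donor-specific markers and culture, since recent gavage can leave DNA from dead cells.

Fourth, estimate loads. Divide each species' read count by its genome size, express that value as a fraction of the sum across bacterial species, and multiply by total cells per gram from flow cytometry.

Fifth, word the conclusion accordingly. Detection of the recipient alone supports monocolonisation, with a stated detection limit. Detection of both organisms means a mixed exposure, reported with both loads. Without testing, write "animals given the library" and acknowledge that carryover was not excluded.

When donor is present, acetate, formate, lactate, succinate, ethanol and ethanolamine deserve particular caution. Check whether they follow donor load, remembering that a lack of correlation does not clear it. Reproducing key differences with pure wild type or a verified donor-free library is stronger evidence.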